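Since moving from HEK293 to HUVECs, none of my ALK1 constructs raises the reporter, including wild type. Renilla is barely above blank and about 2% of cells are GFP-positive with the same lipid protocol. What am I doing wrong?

Your transfection is failing. With 2% GFP and Renilla near blank, too little DNA is getting in to test the constructs. HUVECs respond poorly to most lipid protocols that work in HEK293.

I would switch to electroporation, using the manufacturer's HUVEC program on a Nucleofector or Neon. For a 100 µL reaction, start with about 500,000 cells and 2 to 5 µg of total endotoxin-free DNA. Use actively growing cells at passage 2 to 5, and transfer them promptly into warm complete medium on gelatin-coated plates. Optimize with GFP and Renilla first, aiming for around 40% positive cells or better and Renilla at least tenfold above blank at 24 hours.

Without an electroporator, try a reagent sold for primary or endothelial cells. Test a few DNA and reagent amounts at 70 to 80% confluence, and replace the medium after 3 to 4 hours. Leave heparin out during transfection, since it is in many endothelial media and disrupts the complexes. If delivery stays poor, lentivirus is the dependable fallback, but the reporter must be delivered that way too.

Once delivery works, remember that HUVECs have plenty of endogenous ALK1 and serum contains BMP9, so a high baseline could hide your constructs' effects. Reduce serum to about 0.5% for 4 to 6 hours, then compare against empty vector across roughly 0.01 to 1 ng/mL BMP9. You may need to knock down endogenous ALK1 with an siRNA against a UTR absent from your constructs.

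You can still screen for strong defects in HEK293, but protein-production lines can make a defective receptor look normal in both signalling and surface expression, possibly by folding it better. Before calling any variant normal, confirm it in HUVECs and an unrelated non-production line, ideally alongside a known mild folding mutant to check that those cells reveal such defects.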